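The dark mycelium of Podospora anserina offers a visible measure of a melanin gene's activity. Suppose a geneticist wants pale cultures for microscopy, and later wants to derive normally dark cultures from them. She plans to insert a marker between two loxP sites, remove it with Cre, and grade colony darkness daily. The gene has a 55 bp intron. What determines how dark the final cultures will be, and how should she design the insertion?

The usual approach puts the marker in the intron and preserves the splice signals, but it wrongly assumes that this guarantees recovery. A better design follows from what each culture carries.

1. Pale cultures carry the whole cassette. In Fusarium, this switches a pigment gene off from either a short intron or just upstream of the start codon.
2. Final cultures carry one 34 bp loxP scar. Their darkness therefore depends on how well the gene tolerates it.
3. In Fusarium, a short-intron scar can substantially impair function despite an intact donor, branch point and acceptor. An upstream scar allows much better recovery.
4. Since both sites give the off state, recovery decides between them.

Results differ between labs, and Podospora lies beyond this comparison, so she should treat either scar as a possible partial loss of function. She should insert 7 bp upstream of the start codon, then grow equal plugs of confirmed excisants beside the wild type and pale parent. If darkening matches the wild type in onset and intensity, she keeps those excisants. Otherwise she uses scarless replacement.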